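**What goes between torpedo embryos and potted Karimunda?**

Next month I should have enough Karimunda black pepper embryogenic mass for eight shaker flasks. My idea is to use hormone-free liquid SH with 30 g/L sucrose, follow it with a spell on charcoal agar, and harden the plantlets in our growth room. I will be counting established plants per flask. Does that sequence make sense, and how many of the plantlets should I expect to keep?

**Best answer**

Expect to keep about half on that schedule. Karimunda converted in 30 g/L sucrose develops weak taproots, and the losses come even with the charcoal step. Use 30 g/L glucose instead. More embryos convert, the plantlets are greener and less glassy, and they have thick, branching taproots. Nearly all survive going straight into pots. Quicker sugar uptake and effects on auxin transport are one possible reason for the better roots.

Leave your multiplying stock on SH with 10 g/L sucrose in the dark, since it barely increases in the glucose medium.

Adjust the glucose SH to pH 5.8 and autoclave for 15 minutes at 121°C. Each 250 mL flask gets 50 mL and about 50 mg of tissue, torpedo stage onward. Shake with 16 hours of light daily and give fresh medium at day 15.

Run all eight flasks on glucose, pot at day 30 into equal parts sand and potting soil, and keep moistened clear bags over the plants for 15 days at 25 ± 2°C.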